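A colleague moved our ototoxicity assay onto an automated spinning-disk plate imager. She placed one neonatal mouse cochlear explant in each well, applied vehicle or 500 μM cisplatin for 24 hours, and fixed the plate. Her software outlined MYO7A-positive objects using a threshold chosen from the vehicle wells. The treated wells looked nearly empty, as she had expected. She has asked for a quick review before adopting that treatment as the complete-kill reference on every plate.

The software registers an object only where a cell holds enough MYO7A to cross the threshold. A missing cell and a depleted cell thus produce the same output. After this exposure, expect depletion to account for most of the emptiness: nearly all hair cells stay in place while their MYO7A becomes barely visible, probably because cisplatin suppresses translation. Her complete-kill reference could be an almost fully preserved set of hair cells, which would distort every result scaled to it.

The essential revision is to stop requiring MYO7A for detection. I would repeat the plate as follows.

First, add wells near 100 μM, where hair cells really die, and duplicate wells that spend another 24 hours in drug-free medium. Label them all for MYO7A and cleaved caspase-3, with phalloidin and a nuclear dye.

Next, image from the stereocilia down through the supporting cell nuclei. Use identical settings across wells, plus an extra high-gain MYO7A acquisition.

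Then accept a hair cell wherever a phalloidin-labeled bundle or cuticular plate overlies an intact nucleus. Do this by hand if the software cannot. Classify vacant positions as missing, and cells with nuclear fragments or cleaved caspase-3 as dying. Inspect orthogonal views, since a flattened image can place a supporting cell's caspase signal inside the hair cell above it.

Finally, export counts per 100 μm from equivalent cochlear regions, with MYO7A intensity in its own column. Compare these with her original style of count in each condition. Vehicle wells should agree, while surplus structurally intact cells in treated wells indicate lost staining. After washout, expect nearly full MYO7A recovery, normal nuclei, and little change in structural counts.

Those checks matter because the evidence is modest, covering the basal turn and one day of recovery. Nor should she call this dose harmless, since it kills supporting cells.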